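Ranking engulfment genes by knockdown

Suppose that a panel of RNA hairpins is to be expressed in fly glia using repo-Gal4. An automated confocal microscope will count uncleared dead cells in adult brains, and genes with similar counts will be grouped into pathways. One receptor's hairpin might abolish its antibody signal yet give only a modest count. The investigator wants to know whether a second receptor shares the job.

A modest count argues for a second receptor only if the first is really gone, and blank staining cannot establish that. Long and short hairpins against draper both remove detectable staining, yet the short hairpin leaves more dead cells uncleared. Transcript measurements can also mislead, because the long hairpin does not significantly lower whole-brain drpr mRNA.

Switching to an accepted mutant does not automatically solve the problem. The classic null drpr^Δ5 stains negative but gives Western bands matching short isoforms in adult heads. The frameshift drpr^CR1 also stains negative and retains short isoforms. The Δ5 bands could be cross-reaction, and neither allele has been shown to be weakened by leftover protein. For another receptor, the following procedure is the place to start.

First, measure protein as well as mRNA. Blot adult head lysates from the knockdown, an available mutant and wild type, examining short bands as well as the full-length product. For Draper, use the C-terminal antibody 5D14 at 1:500. Add a confirmed protein null, if available, to identify nonspecific bands. Remember that a C-terminal antibody misses N-terminal fragments, and that cells outside the glia may contribute protein to a knockdown sample.

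Second, test function genetically. Cross the mutant to a deficiency covering the gene, then image those offspring beside homozygotes and wild type, using the same ages and counting settings. More dead cells over the deficiency suggest residual activity. An equal count does not exclude it.

Third, if the count rises, the first remedy to try is deleting the coding region or an exon common to all isoforms. Confirm that the protein is lost and count again.

Use the verified null's count when assigning the gene to a pathway, and pursue a second receptor if that count is still modest.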